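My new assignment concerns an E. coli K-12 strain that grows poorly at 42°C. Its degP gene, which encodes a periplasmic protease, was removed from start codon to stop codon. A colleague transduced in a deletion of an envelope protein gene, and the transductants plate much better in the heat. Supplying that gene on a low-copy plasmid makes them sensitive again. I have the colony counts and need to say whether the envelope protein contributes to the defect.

Could these cells have recovered their DegP? That would be my first question with an unstable point-mutant protein, whose return can mimic a pathway interaction even in independent isolates. This strain has no degP coding sequence, so there is nothing to recover and no reason to blot. I will divide each strain's count at 42°C by its count at 30°C, correcting for dilution, and compare replicates. Since complementation reverses the improvement, I can conclude that the envelope protein contributes to heat sensitivity when DegP is absent.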